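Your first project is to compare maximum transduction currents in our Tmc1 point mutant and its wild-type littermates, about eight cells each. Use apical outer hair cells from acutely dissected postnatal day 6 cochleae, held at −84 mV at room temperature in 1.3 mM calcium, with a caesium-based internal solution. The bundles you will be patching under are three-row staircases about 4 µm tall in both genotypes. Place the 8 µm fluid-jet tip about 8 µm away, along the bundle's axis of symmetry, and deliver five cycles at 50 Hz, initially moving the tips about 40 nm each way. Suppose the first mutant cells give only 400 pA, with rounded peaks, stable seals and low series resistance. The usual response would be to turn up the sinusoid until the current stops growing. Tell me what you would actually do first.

We need to know whether 400 pA is all these cells can give or just what this stimulus draws out. A saturating sinusoid produces flattened current peaks, because further deflection opens no more channels. Ours are rounded. Moving a 4 µm bundle by 40 nm tilts it only about 0.6 degrees, and saturation with a fluid jet typically takes something like 100 nm or more. So far, this looks like ordinary understimulation.

Could something else make a larger stimulus misleading? Poor voltage clamp could reduce the current, but our seals are stable and series resistance is low. An oblique or very narrow jet could leave stereocilia unrecruited, but ours lies on the axis of symmetry and is about as wide as a typical bundle. Malformed mutant bundles might couple differently to the flow, yet both genotypes have the same height and staircase. Calcium at 1.3 mM partly blocks the channel, and the mutation could alter that block, but this would be a real difference under our chosen conditions. Adaptation can trim the response at 50 Hz, and stronger deflection is the way to overcome it.

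We would most plausibly end up with a false result by treating one stimulus as saturating for both genotypes, since a shifted or broader activation curve in the mutant could then pass for a smaller maximum. Raising the amplitude in each cell tests exactly that. Overdriving can break tip links and imitate a plateau, but nothing suggests damage at 40 nm, and checking for it afterwards takes seconds.

I am confident that the usual response is right, although we cannot yet say how far the current will rise. We turn up the sinusoid in modest steps until the peaks flatten and the peak-to-peak current stops growing, using the same criterion in both genotypes, then repeat the starting stimulus once to confirm that its response is unchanged.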